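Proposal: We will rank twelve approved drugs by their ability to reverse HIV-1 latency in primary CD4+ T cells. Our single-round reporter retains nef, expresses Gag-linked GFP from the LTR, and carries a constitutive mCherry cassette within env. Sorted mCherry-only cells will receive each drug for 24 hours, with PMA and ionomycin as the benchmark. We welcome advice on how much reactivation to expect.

Review: The marker occupies a region treated as having only one job. When functions share a part, altering it can damage several, and the readout adds the losses together. Trimming a protein's 14-3-3 docking motif, for example, weakens binding but also impairs the phosphorylation that binding needs, so cell assays exaggerate the loss of affinity.

Here, the dispensable envelope region doubles as the intron between the tat and rev coding exons. A cassette there can leave too little Tat for transcription and too little Rev to export the GFP-encoding RNA. Many sorted cells may therefore be artificially silent. I would expect possibly weak responses, even to your benchmark, and you could discard useful drugs.

Please use a reporter whose cassette lies downstream of both second exons, accepting the loss of Nef. Findings vary between laboratories, so check each candidate against its unmodified parent by transfection and RT-qPCR for spliced tat/rev, normalized to gag. Rescue by activators plus a histone deacetylase inhibitor is no substitute, since that cocktail can mask Tat deficiency. Higher inocula also lower apparent latency, so titrate the reporters and compare them at equal total infection.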